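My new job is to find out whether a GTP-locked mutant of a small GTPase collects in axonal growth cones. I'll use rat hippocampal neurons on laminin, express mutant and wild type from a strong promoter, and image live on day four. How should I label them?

I'll be watching a modified protein and drawing conclusions about the unmodified one. Appendages can remove or add contacts while routine checks look fine. A bulky tail tag leaves the A2A receptor binding blockers normally, yet weakens signalling, probably by obstructing a partner.

My appendage would be a fluorescent protein. Many GFP variants self-associate weakly, which might trap whichever form becomes concentrated in the cone. That's only a suspicion in neurons, but I could mistake it for nucleotide-dependent targeting.

A tag can misplace just the mutant, so tagged wild type, matched brightness and repeat cultures won't protect me. I'll make both proteins with GFP and with unrelated, monomeric mCherry, using one promoter, linker and position. After checking wild-type activity, I'll compare all four at similar expression. If the tags disagree, I'll stain untagged mutant before believing either.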